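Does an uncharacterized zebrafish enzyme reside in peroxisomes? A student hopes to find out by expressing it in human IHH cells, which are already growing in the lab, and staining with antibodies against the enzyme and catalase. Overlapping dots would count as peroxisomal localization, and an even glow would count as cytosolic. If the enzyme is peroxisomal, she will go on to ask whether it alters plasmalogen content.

A localization image is the joint product of a protein's targeting signal and its host's import machinery. We can work out the necessary controls from that.

A protein generally reaches the peroxisomal matrix through one of two signals. PTS1 is read by PEX5, and PTS2 is read by PEX7. An even glow can thus mean either that the protein has no signal or that the host lacks the matching receptor.

Catalase dots vouch for the PTS1 route alone. IHH cells can display them, and β-oxidize fatty acids normally, while having no detectable PEX7. In such a host, a genuine PTS2 enzyme would look cytosolic. One IHH-A5 stock is like this, but other clones and early passages are an open question.

It follows that she needs a known PTS2 cargo as a control, and the cell's own peroxisomal thiolase provides one.

1. Before transfecting, she should stain IHH and HepG2 cells for thiolase and catalase.
2. She should examine HepG2 first. These cells import thiolase, so dots there show that the stain works.
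3. If both proteins are punctate in IHH, that stock probably imports by both routes, and she can use it.
4. If catalase is punctate but thiolase is diffuse, she should express the fish enzyme in HepG2 cells or control primary skin fibroblasts.

The lipid follow-up needs a further step. Cells without PEX7 are short of plasmalogens because alkyl-DHAP synthase is also PTS2 cargo. Working import does not guarantee normal levels, however, and HepG2 cells can hold barely any. She should therefore measure either line against control fibroblasts regardless of staining, and use the fibroblasts if it falls short.

For the localization itself, she should accept an even glow as evidence of a cytosolic enzyme only in a host where thiolase and catalase both form dots.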